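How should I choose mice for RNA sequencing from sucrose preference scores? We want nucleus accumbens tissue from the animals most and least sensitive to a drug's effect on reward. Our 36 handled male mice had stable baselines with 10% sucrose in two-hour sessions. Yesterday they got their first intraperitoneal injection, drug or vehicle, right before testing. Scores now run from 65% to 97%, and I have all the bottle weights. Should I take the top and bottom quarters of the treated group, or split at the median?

Don't collect tissue yet, because either cutoff could sort the mice by their reaction to being injected. A first injection can send water intake from almost nothing to around half a milliliter while sucrose intake hardly moves. Handling does not reliably prevent this. Since the score is 100 × sucrose / (sucrose + water), your "sensitive" mice might just be those that drank the most water, and sequencing cannot repair wrong labels.

Go back to the weights, subtract empty-cage drip, and plot each fluid separately. Extra water in both vehicle and drug animals points to the injection. Subtracting the vehicle mean won't rescue the selection, since it leaves the ranking unchanged.

If you see that pattern, let the drug wash out and budget about two weeks once drinking is stable.

First, collect three or four sessions without injections to define normal water intake and preference.

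Next, inject vehicle immediately before the session every day, with no gap before the drug day. With a day off between injections, water can look normal on the rest day and climb again at the next injection.

Keep going until water on injected days has settled. A workable but unvalidated criterion is three consecutive sessions with both water and preference in their normal ranges. Constant sucrose or total intake doesn't establish this.

Then retest with a concurrent vehicle group, measuring each mouse's change from its final vehicle sessions. If water again rises across groups, extend the daily injections and repeat.

Finally, choose your extremes, checking that low scorers really reduced their sucrose intake and changed more than vehicle mice did.

This advice has a small evidence base in male C57BL/6 mice, and it is unclear how much of the benefit comes from spacing versus the number of injections. Your vehicle animals' water readings are the direct check.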